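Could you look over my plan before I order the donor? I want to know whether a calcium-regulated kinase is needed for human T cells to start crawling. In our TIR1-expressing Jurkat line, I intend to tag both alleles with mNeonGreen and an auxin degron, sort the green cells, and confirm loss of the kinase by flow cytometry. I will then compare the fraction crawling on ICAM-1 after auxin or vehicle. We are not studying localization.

You could end up calling a necessary kinase dispensable. The mNeonGreen fusion may lower its activity enough to suppress crawling in vehicle, leaving auxin nothing to reduce, even while degradation works and other phenotypes respond. Order a donor with just a linker, a minimal degron and HA. Enrich with a separately expressed drug marker, genotype clones, and measure depletion by anti-HA blot. Because any tag can interfere, run the untagged parent alongside on ICAM-1, with and without auxin. Trust the result only if uninduced tagged cells crawl like the parent and auxin leaves the parent unaffected.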